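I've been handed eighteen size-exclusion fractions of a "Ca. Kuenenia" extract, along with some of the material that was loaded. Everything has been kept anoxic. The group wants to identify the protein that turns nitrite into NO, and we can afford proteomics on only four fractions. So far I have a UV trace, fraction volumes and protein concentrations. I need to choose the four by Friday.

My shortlist has to follow activity, so I need an assay that won't make weak fractions look empty. The choice that matters most is how I incubate.

NO probably inhibits the reaction, which tempts me to use both a large headspace and a shaker. The headspace does help. Shaking, however, has been seen to lower activity in Kuenenia assays, and it could cost me a candidate. With turnover this slow, NO should escape a millimeter of liquid within minutes anyway. I'll leave the vials standing and give them time. The evidence is thin and the cause unknown, but I would need to see shaken replicates beat static ones, each with blanks, before switching.

1. Working anoxically, I'll prepare reactions containing 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate. A lower pH or more than 2 mM ascorbate could reduce nitrite chemically.
2. Each 0.3 mL reaction gets 50 µL of a fraction. The starting extract gets its own reactions at 20–40 µg protein per mL. Controls lacking protein, ascorbate or mediator should be essentially inactive.
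3. I'll start with 0.5 mM nitrite, seal each reaction in a 20 mL vial, and leave it unshaken in the dark at 30 °C.
4. I'll follow nitrite for two to four hours, adjusting loading or time until the decline is clear and linear.
5. The blank-corrected rate in µM/s, divided by assay protein in mg/mL, gives nkat/mg. That same rate multiplied by six and by the fraction's volume in mL gives total nkat. I'll compare the sum with the activity loaded.
6. I'll confirm the peak by GC-MS with ¹⁵N-nitrite under helium. Moles of nitrite lost should match NO + 2 × N₂O + 2 × N₂, counting dissolved gas by Henry's law, with negligible ammonium.

Then I'll submit the four fractions that best cover the activity. Proteins that track it will be candidates, with their role in the cell still unproven.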